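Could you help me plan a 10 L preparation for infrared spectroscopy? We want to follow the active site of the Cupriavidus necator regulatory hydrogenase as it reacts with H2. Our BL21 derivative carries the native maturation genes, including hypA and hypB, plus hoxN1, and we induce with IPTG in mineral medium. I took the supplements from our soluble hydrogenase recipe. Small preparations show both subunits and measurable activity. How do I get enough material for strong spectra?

The natural first move is to scale up the existing recipe and concentrate the product. That may give you plenty of protein with too few finished active sites, because the nickel dose does not transfer reliably between these enzymes.

For the soluble enzyme in M9 autoinduction, 1 µM is enough with or without a permease, and 25–100 µM is useless or harmful. Extra nickel there only partly makes up for absent HypA and HypB, and cannot replace the gain from HoxN1. Your IPTG-induced regulatory enzyme, however, may keep gaining activity up to 100 µM despite having HoxN1. Enzyme, medium and induction all differ, and nobody knows which is responsible.

1. Calculate the minimum requirement in µM by dividing yield in mg/L by the mass in kDa per nickel site. Expect a small number, and treat it only as a floor, since uptake is incomplete.
2. Before booking the fermenter, set up three small cultures each at 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2. This is the decisive step, so use the medium and induction intended for the large run.
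3. Record growth throughout. Expect it to suffer at 500 µM.
4. Harvest and purify all samples identically, then run your usual H2 oxidation assay. Divide µmol converted per minute by mg protein. Gel bands cannot tell you whether nickel was inserted.
5. Select the lowest concentration that reaches the highest specific activity, allowing for replicate scatter.
6. At that concentration, sample several harvest times. Scale up the best condition, and confirm its activity before filling the infrared cell.

I would pencil in 100 µM, but support for that figure is thin and experience varies between laboratories. Let your small cultures confirm or overturn it before you commit ten litres.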